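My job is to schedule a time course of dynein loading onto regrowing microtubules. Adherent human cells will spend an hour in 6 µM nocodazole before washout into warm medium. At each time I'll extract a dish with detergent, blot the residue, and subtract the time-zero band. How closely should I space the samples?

That subtraction assigns a change in the whole to one compartment, which fails if others are also filling or emptying. Manganese vanishing from a hydroponic tank overstates plant uptake for that reason, with some possibly precipitating instead.

My other compartment is the nucleus. Nocodazole depletes residual tubulin but increases dynein and its partners, apparently at the extraction-resistant nuclear envelope. Time zero will therefore be high. If that pool drains during recovery, it could mask loading at any sampling interval, because the band shows only net redistribution.

I'll book an imaging pilot first, staining dynein and tubulin before and after extraction in vehicle, nocodazole and a few washout samples. I'll score the nuclear rim and microtubules separately, and choose my intervals from the microtubule signal, provided it is measurable.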